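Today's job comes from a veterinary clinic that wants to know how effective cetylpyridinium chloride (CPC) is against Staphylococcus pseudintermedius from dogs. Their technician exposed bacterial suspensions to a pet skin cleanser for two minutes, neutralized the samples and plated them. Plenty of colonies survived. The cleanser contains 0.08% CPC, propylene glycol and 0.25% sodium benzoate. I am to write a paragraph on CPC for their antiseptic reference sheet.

Calling CPC weak from these plates could blame the compound for a shortcoming of the cleanser. Benzoate can inhibit CPC, perhaps by tying it up in micelles. With mM = 10,000 × percent (w/v) / molecular weight, I get about 17 mM benzoate and 2.4 mM CPC, so there is plenty available to interfere.

I need four treatments: the cleanser, freshly made 0.08% CPC, that solution with 0.25% sodium benzoate, and the base without CPC. I will equalize inoculum, pH, organic load and the two-minute contact, and confirm that the neutralizer works without harming the bacteria.

For each I will compute log10(control count / treated count). If benzoate reproducibly lowers the kill, it is an antagonist, and matching the cleanser would suggest it accounts for the shortfall. Blank plates with and without benzoate would mean repeating with briefer contact.

I know this effect only from sparse virus evidence, so I cannot predict its size in staphylococci. For now, my paragraph will name the cleanser and say that CPC itself probably does better.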